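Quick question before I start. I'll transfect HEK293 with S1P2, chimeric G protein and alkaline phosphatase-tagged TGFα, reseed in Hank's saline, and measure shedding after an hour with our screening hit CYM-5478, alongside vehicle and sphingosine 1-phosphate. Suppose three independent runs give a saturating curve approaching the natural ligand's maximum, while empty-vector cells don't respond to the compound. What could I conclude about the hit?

Shedding reports receptor activation through the chimeric G protein and the protease that releases tagged TGFα. A compound could also trigger it through an endogenous receptor or by stimulating the protease directly. However, either route should operate in empty-vector cells carrying the same reporter and G protein, so their lack of response makes these explanations unlikely.

Overexpression is the other consideration. Spare receptors and downstream amplification can lower the EC50 and let a partial agonist approach the natural ligand's maximum. That effect could be substantial, but it amplifies real receptor activation and would not give an inactive compound a saturating, receptor-dependent response. It limits claims about intrinsic efficacy and potency in native cells without undermining the identification of an agonist.

The supported conclusion is that CYM-5478 is an S1P2 agonist, with near-full efficacy relative to sphingosine 1-phosphate in this assay. The EC50 and relative maximum should be reported as values for this system, allowing for any response of empty-vector cells to the natural ligand through endogenous receptors. Selectivity over the other S1P receptors and activity at native expression levels would be separate experiments.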